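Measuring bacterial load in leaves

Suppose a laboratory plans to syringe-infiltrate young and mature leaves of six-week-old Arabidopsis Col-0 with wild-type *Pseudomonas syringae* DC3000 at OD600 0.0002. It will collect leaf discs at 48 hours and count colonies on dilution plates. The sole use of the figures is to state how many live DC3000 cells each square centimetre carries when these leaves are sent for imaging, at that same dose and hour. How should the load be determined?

Plate the wild type and report its counts. The design needs more only when the counts are used to judge resistance. In Col-0, DC3000 can reach similar numbers in young and mature leaves even though a coronatine-deficient mutant grows more in the young ones. Laboratories differ in their results on this, so anyone comparing resistance should check both strains in their own plants before calling the ages alike.

Here the figures describe the load of one strain at one dose and time. Wild-type counts measure exactly that, and a mutant would double the samples without improving the answer.

1. Choose young and mature leaves from each of several plants, matching those that will be imaged.
2. Suspend DC3000 at OD600 0.0002 in 10 mM MgCl₂ and infiltrate with a needleless syringe.
3. Once the water-soaking has cleared, sample spare leaves of both ages to confirm delivery. Correct the technique if starting counts differ.
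4. At 48 hours, punch discs from the infiltrated tissue and record their total area.
5. Grind each sample in a known volume of 10 mM MgCl₂ and make tenfold dilutions.
6. Spread measured volumes on selective agar, incubate at 28 °C for about two days, and count plates with well-separated colonies.
7. Calculate CFU/cm² = (colonies × dilution factor × homogenate volume) ÷ (volume plated × disc area). Use the same units for both volumes, and a factor of 1,000 for a thousandfold dilution.
8. Take log₁₀ of each value. Calculate a mean and confidence interval for each age, treating plants as the replicates.

Whether the two means turn out close or far apart, each describes the tissue being imaged. Proceed with wild type alone, and label each load with its strain, dose, leaf age and sampling time.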